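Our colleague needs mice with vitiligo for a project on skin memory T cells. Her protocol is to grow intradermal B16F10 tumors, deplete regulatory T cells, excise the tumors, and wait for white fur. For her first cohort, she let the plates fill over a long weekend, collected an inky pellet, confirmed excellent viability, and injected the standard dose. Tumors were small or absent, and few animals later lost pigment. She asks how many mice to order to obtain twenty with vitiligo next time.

Dividing twenty by her first success rate would probably commit far more animals than she needs. Vitiligo in this model depends on a well-established tumor, and her cells were unlikely to provide one. Full plates and an inky pellet indicate overgrown, dendritic B16F10, which establish poorly despite being alive. The pellet she wants is pale, anywhere from gray to white.

The main repair is in the incubator. She should throw out the remaining culture and recover a frozen vial in DMEM plus 10% serum. The first split belongs at 50–60% confluence, and all three to five passages must stay short of 80%, or about 6 × 10^6 cells per 10 cm plate. A plate given 1.5 × 10^6 cells may get there by the next day, which rules out unattended weekends. Any black pellet means another thaw, regardless of the dye count.

She should then run a small cohort. It needs cells that are at least 95% viable, kept on ice and used within an hour, and mice of seven to nine weeks without gray or black shaved skin. Each gets 2 × 10^5 viable cells in a bleb that travels with the skin when pulled.

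By day 4, more than nine in ten should carry a tumor wider than 2 mm. If not, she should audit pellet shade, plate density, counting, viability and needle depth. Tumors below 2 mm seldom pass 5 mm by day 12, so their exclusion should be specified now and applied before depletion.

Only then can she calculate the order as 20/(q × v), where q is the fraction qualifying and v is the fraction of those developing vitiligo, adding a margin for uncertainty. She should also log pellet shade beside tumor size, since that link comes from one laboratory and may differ with her medium or stock.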